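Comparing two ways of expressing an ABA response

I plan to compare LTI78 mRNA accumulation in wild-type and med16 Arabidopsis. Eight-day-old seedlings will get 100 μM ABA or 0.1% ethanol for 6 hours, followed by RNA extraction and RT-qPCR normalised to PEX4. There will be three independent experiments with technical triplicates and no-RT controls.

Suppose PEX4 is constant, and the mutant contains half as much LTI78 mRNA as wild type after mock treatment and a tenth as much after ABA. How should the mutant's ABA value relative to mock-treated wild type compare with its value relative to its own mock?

Because PEX4 is constant, the normalised values can be compared directly. Set mock-treated wild type to 1 and call its ABA-treated value F. The mutant then has a value of 0.5 after mock treatment and 0.1F after ABA.

Relative to mock-treated wild type, the mutant's ABA value is 0.1F divided by 1, or 0.1F. Relative to its own mock, it is 0.1F divided by 0.5, or 0.2F. For example, if wild type were induced 100-fold, the mutant would score 10 on the first scale and 20 on the second.

These levels reflect RNA decay as well as synthesis, so could a difference in stability affect the comparison? It could bear on why the mutant has less LTI78 mRNA, but you are measuring accumulation, and both calculations divide the same ABA-treated amount by a measured baseline. Their relationship is the same however those amounts arose.

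The first calculation shows that the mutant reaches 10% of the wild-type ABA level. The second shows that it retains 20% of the wild-type fold induction, a milder-looking defect because the lower starting level has been divided out. The mutant's ABA value relative to mock-treated wild type will therefore be half its value relative to its own mock.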